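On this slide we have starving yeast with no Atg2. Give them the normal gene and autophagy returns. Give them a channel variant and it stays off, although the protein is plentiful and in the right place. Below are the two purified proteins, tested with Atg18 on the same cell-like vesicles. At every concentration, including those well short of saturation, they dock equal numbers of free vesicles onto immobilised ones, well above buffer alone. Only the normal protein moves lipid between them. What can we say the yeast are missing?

The straightforward answer, lipid transfer, is the one these data support. You would hesitate if the variant might also be a poor tether, since a protein can arrive at one membrane and never catch the other. But look at the docking counts. This very variant joins vesicles as well as the normal protein does, even when protein is scarce, under the conditions in which it fails to move lipid. That alternative has been dealt with. So we go ahead and write that the results support a requirement for transfer by Atg2.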